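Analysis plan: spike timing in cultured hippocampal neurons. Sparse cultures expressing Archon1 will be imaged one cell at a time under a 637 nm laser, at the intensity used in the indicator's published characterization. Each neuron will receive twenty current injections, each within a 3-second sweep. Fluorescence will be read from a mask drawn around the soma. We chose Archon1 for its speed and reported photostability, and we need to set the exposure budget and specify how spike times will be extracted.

The usual approach is to budget exposure from the published bleaching curve and remove any slow trend with a simple fit. Its flaw is that the curve applies only to conditions like those in which it was measured. When a lamp or LED excites Archon1 weakly and the signal is averaged over tissue, the recording can lose several percent within seconds, possibly because background fluorescence fades.

Our recordings come from single somata under strong red laser light, which is the setting in which Archon1 earned its reputation. The published curve is therefore a reasonable guide, and we will proceed as usual.

1. We will calculate total exposure, which is 60 seconds per neuron plus focusing time, and read the expected loss from the published curve. The shutter will stay closed between sweeps.
2. We will correct any image motion, average the pixels within the soma mask, and subtract the mean of a nearby cell-free region.
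3. We will fit a slow baseline, F0, to the frames before the current injection and after recovery from it. Each trace will be expressed as ΔF/F = (F − F0) / F0.
4. We will estimate noise from the frames before injection and detect spikes as brief positive peaks above a fixed multiple of that noise. The threshold will be chosen against the electrode recording in pilot cells and then held constant.
5. We will define each spike's time as its optical peak, measured from the start of the injection, and summarize latency and jitter for each neuron.
6. As routine quality control, we will compare resting brightness and spike signal-to-noise ratio between the first and last sweeps.

No additional allowance for tissue fading is needed, and the choice of Archon1 stands. We would revisit the budget if the project moved to lamp-lit population recordings.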